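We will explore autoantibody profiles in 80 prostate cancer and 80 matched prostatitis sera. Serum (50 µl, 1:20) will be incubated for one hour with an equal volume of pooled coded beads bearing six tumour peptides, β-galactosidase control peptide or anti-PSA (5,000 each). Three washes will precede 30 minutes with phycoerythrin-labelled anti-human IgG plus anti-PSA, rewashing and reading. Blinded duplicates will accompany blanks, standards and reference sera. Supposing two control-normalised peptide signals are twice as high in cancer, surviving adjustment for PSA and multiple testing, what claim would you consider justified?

In a coded-bead assay, the reader identifies each bead and measures the phycoerythrin on that bead alone. Peptide beads report captured serum IgG and anti-PSA beads report captured PSA, so both detection antibodies can carry the same dye.

Could sharing a well create a twofold difference? Competition would require different beads to bind the same antibodies and appreciably deplete them. Distinct peptides generally capture different antibodies, and 5,000 beads offer very little surface. The anti-PSA detector has no expected target on a peptide bead unless that peptide contains its epitope, and such binding would occur in both groups and show in the blanks. General IgG stickiness is accounted for by the control peptide, while a signal that merely tracked PSA should fade on adjustment for it. Pooling is therefore an unlikely explanation for a cancer-associated rise on two particular peptides.

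The justified claim is that, in this cohort, serum IgG reactivity to these two peptides is about twice as high in prostate cancer as in matched prostatitis, and that the association is independent of measured PSA. Blinding and correction for multiple testing support this, and prostatitis is a relevant comparator because it also involves inflammation and raised PSA. Report each signal ratio with its confidence interval and the individual values. The two reactivities are candidate biomarkers, whose diagnostic accuracy would next be measured in an independent cohort.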